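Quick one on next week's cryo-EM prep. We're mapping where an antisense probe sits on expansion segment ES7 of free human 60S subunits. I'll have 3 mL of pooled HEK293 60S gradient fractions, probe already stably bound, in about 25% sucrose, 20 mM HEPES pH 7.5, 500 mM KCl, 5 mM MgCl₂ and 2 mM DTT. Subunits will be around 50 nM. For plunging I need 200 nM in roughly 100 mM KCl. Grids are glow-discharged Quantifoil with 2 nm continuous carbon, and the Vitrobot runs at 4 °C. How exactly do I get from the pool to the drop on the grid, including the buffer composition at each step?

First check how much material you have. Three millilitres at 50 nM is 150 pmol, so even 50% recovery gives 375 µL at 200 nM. What if the sucrose you would normally remove for contrast is also protecting the subunits? It is a common stabilizer, and exposed ES7 could suffer well before the core did. Only trying it could settle that, for instance by comparing grids with more and less sucrose. The experimental evidence, which is slender, is that free 60S clumps without sucrose and has a disordered periphery with mere traces, even on carbon. About 1% at freezing does better, for reasons still unclear.

Because full exchange risks damaging ES7, dilute the pool just once, with 15 mL of cold 20 mM HEPES pH 7.5, 20 mM KCl, 2 mM MgCl₂, 2 mM DTT and 9.4% sucrose. You now have 100 mM KCl and 12% sucrose. Concentrate by ultrafiltration to about 2 µM. At the Vitrobot, mix one volume with nine of 20 mM HEPES pH 7.5, 100 mM KCl, 1.5 mM MgCl₂, 0.5 mM spermidine, 0.04 mM spermine and 1 mM DTT, leaving 1.2% sucrose. Apply 4 µL, wait 40 seconds, blot and plunge.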